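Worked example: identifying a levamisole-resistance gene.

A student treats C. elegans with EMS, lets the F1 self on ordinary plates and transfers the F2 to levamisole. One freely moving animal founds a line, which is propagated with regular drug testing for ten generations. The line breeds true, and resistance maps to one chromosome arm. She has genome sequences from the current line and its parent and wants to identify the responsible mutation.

Filter the current line's variants for homozygous changes that lie in the mapped interval and are absent from the parent. Rank nonsense, frameshift, splice and damaging missense changes, starting with known levamisole-response genes. Confirm the best candidate by complementation testing, wild-type rescue or recreation in a clean background.

A late stock can mislead when its founder was selected in the F1. Such an animal carries its new mutations in single copies and may owe its phenotype to two recessive alleles acting together. One can later become fixed and suffice alone while a lethal or sterile partner is lost. Explaining that founder calls for the earliest stock and its heterozygous variants.

This student first applied the drug to the F2. The F1 never had to resist it, and a round of selfing had already allowed recessive mutations to become homozygous. One homozygous allele can thus explain both the selected animal and its descendants, with no unexplained heterozygous survivor. Her existing sequences suit the question, and she can proceed without thawing earlier stocks or searching for a vanished partner.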